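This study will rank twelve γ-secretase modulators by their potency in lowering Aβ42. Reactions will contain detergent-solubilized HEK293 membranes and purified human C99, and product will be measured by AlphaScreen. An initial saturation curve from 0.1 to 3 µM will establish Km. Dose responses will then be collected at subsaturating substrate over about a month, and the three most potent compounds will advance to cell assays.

Substrate handling takes priority because both Km and the ranking depend on low-substrate readings. In at least one assay of this design, flash-frozen C99 reportedly gives scattered readings that do not dilute proportionally, particularly after a week at −80°C, while remaining highly active at saturation. Synthetic Aβ is also described as an unreliable mimic of reaction samples. Neither a strong positive control nor a good calibration will therefore qualify a stock.

1. C99 will be used immediately after purification by default. The budget will allow one purification per run.

2. Samples will be diluted to below 5 nM C99, and standards will contain matching C99, because uncleaved substrate competes with Aβ when their shared N-terminal antibody is limiting. The 3 µM reactions will need more than 600-fold dilution.

3. Aβ must remain in the linear range, expected to be roughly 0.25–20 nM for synthetic standards. Where it would fall below that range, we will dilute less and re-establish linearity with standards at the higher C99 concentration.

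4. Any frozen stock that must be used will first be tested in triplicate reactions at 0.1 µM, with inhibitor blanks. Three twofold dilutions will each be read against C99-matched standards. Keeping Aβ in range will take precedence over the 5 nM limit.

5. Each blank-corrected concentration will be multiplied by its dilution factor. The stock will pass only if replicates agree and these values are constant within replicate error.

6. If fresh C99 also reads erratically, we will examine the age of the Aβ solutions and the enzyme's activity, since older solutions and declining activity reportedly add scatter.

A passing stock will be used provisionally and compared once with fresh C99 before Km is reported. If a stock fails, the saturation curve and all twelve dose responses will be run with newly purified substrate.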